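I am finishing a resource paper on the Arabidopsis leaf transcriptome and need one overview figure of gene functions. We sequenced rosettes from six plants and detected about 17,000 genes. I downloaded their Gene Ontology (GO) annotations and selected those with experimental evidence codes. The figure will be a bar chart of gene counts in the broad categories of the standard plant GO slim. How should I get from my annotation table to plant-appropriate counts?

Annotations like yours arise when curators read experiments on Arabidopsis genes and record the terms those experiments support. A slim then groups the detailed terms under broad headings. You can use that ordinary mapping here.

Restricting GO to plants causes trouble when someone clears out animal predictions by deleting entire forbidden branches, since valid plant terms can lie within them. Detailed prediction work then calls for an allowed set grown upward from plant evidence. Your annotations already come from plant experiments, and they are going straight into fixed, broad categories. No branches are being cut, and there are no foreign predictions to replace.

Load the full ontology and the plant slim from the same release. Exclude annotations with the NOT qualifier, then map the rest to slim terms through "is a" and "part of" links. Count each gene once per category, and plot biological process, molecular function and cellular component separately. In the legend, explain that a gene can contribute to several bars, and state how many detected genes had no experimental annotation.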